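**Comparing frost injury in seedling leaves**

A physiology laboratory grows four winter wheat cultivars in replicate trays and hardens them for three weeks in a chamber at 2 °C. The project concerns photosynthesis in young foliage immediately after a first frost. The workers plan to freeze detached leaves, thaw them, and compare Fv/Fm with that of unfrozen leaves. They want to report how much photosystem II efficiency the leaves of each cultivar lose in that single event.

Begin by settling what the reading has to represent, because this determines which plants to sample. When wheat leaf fluorescence is used to forecast whole-plant winter survival, freshly hardened material is a poor guide. That purpose requires undamaged field leaves taken late in winter, after weeks of frost, and a check that trapping, electron transport and reaction-center density all vary inversely with dissipation.

Here the quantity of interest is the leaf's own loss of efficiency after its first frost. Fv/Fm measures that directly, and seedlings that have never frozen are the appropriate material. The ordinary procedure applies.

1. Cut healthy leaves of matching age from every tray. Assign them at random to freezing or control groups, allowing about ten per cultivar in each group.
2. Enclose the test leaves in bags with ice, which ensures that freezing begins consistently. Store the controls moist and dark at 2 °C for the same total time.
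3. Cool the test bags without light from 0 °C to the frost temperature of interest at 1.5 °C per hour. Maintain it for four hours, then reverse the ramp to 2 °C. If all leaves are destroyed or all are unaffected, add other temperatures.
4. Dark-adapt both groups for half an hour at room temperature.
5. Measure the minimum fluorescence, Fo, and the saturated maximum, Fm, at the same position on each blade. Obtain Fv/Fm as 1 − Fo/Fm.
6. For each tray, express the percentage loss as 100 × (1 − frozen mean/control mean).
7. Compare cultivars by analysis of variance, treating trays as the replicates, and give confidence intervals.

Report the outcome as the loss of maximum photosystem II efficiency in chamber-hardened leaves, together with the hardening conditions, the minimum temperature and the time since thawing.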